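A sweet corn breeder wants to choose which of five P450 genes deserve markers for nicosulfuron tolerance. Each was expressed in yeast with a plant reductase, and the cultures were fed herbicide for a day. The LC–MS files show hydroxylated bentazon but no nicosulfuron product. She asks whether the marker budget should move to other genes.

Product appears only if herbicide reaches active enzyme for long enough. A blank therefore reflects either enzyme or format, and bentazon cannot distinguish these for another compound. Intact yeast can miss nicosulfuron oxidation, probably through poor uptake, so no gene is excluded yet.

Before reallocating money, incubate microsomes with 200 µM nicosulfuron and 1 mM NADPH, alongside maize CYP81A9, empty-vector and no-NADPH controls.

The logic also runs backward, since microsomes can miss pinoxaden or clodinafop oxidation. For substrates unvalidated in microsomes, follow negatives with 24-hour feeding beside empty-vector cultures, even when expression is confirmed.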